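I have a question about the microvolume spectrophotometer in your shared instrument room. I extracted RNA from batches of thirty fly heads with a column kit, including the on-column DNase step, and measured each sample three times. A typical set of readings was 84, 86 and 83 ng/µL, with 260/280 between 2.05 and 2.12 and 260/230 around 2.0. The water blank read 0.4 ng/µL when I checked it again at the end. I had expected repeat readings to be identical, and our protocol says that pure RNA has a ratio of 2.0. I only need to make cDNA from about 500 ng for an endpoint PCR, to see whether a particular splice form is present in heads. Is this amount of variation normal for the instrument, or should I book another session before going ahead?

Yes, that variation is normal, and you don't need another session. Readings of 84, 86 and 83 ng/µL are within about 2% of their mean, which is what you'd expect from separate drops on this kind of instrument. A 260/280 of 2.05 to 2.12 is typical of clean RNA, since 2.0 is only a rule of thumb. Your 260/230 is good too, and 0.4 ng/µL for water is effectively zero.

You can go straight on to the cDNA:

1. Use each sample's mean concentration. At 84 ng/µL, 6 µL gives you about 500 ng for a standard 20 µL reverse transcription.
2. Include a reaction without reverse transcriptase, because on-column DNase can leave traces of genomic DNA.
3. Start with 1 µL of cDNA in a 25 µL PCR for 30 to 35 cycles, alongside a water control and a housekeeping gene such as RpL32.
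4. Use primers flanking the alternative region so that the forms give different sizes. If yours is likely to be rare, a primer across its unique exon junction is more sensitive.

If you get a band of the expected size, Sanger sequencing it will confirm the splice junction.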